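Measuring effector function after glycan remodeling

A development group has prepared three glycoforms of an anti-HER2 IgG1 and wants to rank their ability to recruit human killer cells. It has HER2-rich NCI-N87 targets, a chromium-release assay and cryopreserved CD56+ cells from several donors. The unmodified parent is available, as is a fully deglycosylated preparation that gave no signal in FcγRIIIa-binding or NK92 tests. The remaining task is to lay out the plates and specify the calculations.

Give the deglycosylated preparation a full dilution series. Primary cells can be around a hundred times more sensitive than NK92 cells, so the earlier tests do not establish silence. Its curve may lie roughly 200-fold to the right of the parent's and reach about 40% of the parent's lysis by 1 µg/ml. Subtracting it as background would then understate every glycoform's activity.

1. Rest the effectors overnight, then use five per target for three hours.
2. Within each donor, titrate every antibody in tenfold steps from 0.0001 to 1,000 ng/ml.
3. Calculate specific lysis as 100 × (sample − spontaneous release)/(maximum − spontaneous release).
4. Subtract the lysis in wells containing effectors and targets without antibody.
5. Fit four-parameter logistic curves, and compare log EC50 differences and maximum lysis ratios within donors. For curves without a plateau, report top-dose lysis and the concentration shift at equal lysis.

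The expected sizes rest on narrow evidence from trastuzumab. Let each donor's own baseline decide at which doses this preparation counts as inactive.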